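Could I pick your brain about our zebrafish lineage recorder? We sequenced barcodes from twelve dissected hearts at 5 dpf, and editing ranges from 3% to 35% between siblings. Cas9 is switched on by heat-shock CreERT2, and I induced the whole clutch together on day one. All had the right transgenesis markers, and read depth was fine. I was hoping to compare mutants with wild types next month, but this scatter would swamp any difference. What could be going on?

My best bet is uneven Cre recombination, leaving each heart with a different fraction of Cas9-expressing cells. One shock probably supplies CreERT2 too briefly to switch many cells, and a few widely spaced shocks seem to add little, so I'd use many short pulses. Shock stage-matched embryos at 8 hpf (37°C, 35 minutes), then leave them overnight in fresh 10 µM 4-OHT, uncrowded and dark. Warm the stock at 65°C for ten minutes first. At 24 hpf, dechorionate and place them singly in PCR tubes with 100 µl of 10 µM 4-OHT. Run 16 thermocycler cycles of 25 minutes at 37°C and 45 at 28.5°C, lid heat off, refreshing the drug after cycle four. At 48 hpf, give four more hours of drug in dishes, then wash.

This can edit most barcodes, but may not in your line or in hearts, so check editing and survival against single-shock siblings. It also favors large deletions, so retain short amplicons, and identical edits can arise independently and mimic clones.

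Next comes inherited variation. Siblings with the same markers can differ in copy number or silencing of Cre, Cas9 or the guides. Outcross each parent, suspect multiple insertions if well over half the offspring are positive, and keep single-insertion carriers whose offspring edit well. If you inject the guides, uneven dosing moves to the top of my list.

The third possibility is sampling. A larval heart yields little DNA, so deep sequencing may just reread a few molecules, and attached tissue changes the mix. Dissect cleanly, use most of the lysate, and add UMIs if you can.

To separate these, sequence about twelve hearts in duplicate PCRs, alongside their matching bodies and a few uninduced siblings to check for leak. Disagreeing duplicates indicate sampling, whereas hearts that track their bodies indicate an embryo-wide cause. Then run qPCR on the body DNA for the recombined Cas9 cassette and transgene copy number. Editing that follows copy number implicates the lines, while editing that follows recombination at equal copy number implicates induction or Cre expression. Good recombination with poor editing points to Cas9 or guide expression.

If scatter persists, injecting Cas9 protein and guides at the one-cell stage usually edits heavily, though it only records early lineages. For the mutant comparison, use siblings from several clutches, treat each fish as a replicate, and compare lineage patterns among edited barcodes, subsampled to equal numbers.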